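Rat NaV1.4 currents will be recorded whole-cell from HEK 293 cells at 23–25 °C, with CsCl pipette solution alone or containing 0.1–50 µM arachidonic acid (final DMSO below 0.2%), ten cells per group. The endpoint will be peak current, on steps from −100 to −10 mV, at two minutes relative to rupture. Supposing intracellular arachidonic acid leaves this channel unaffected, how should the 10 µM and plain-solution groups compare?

Once the patch ruptures, the pipette solution diffuses into the cell, with small solutes exchanging over seconds to a few minutes. Sodium current often drifts slightly during this period as the cytoplasm is replaced and gating shifts. Holding at −100 mV keeps most NaV1.4 channels available, and −10 mV lies near full activation, so small gating shifts have little effect on the peak. Dividing each cell's two-minute current by its initial current removes differences in channel expression, and both groups share the drift.

DMSO enters only the treated cells, so any action of the solvent would be attributed to arachidonic acid. However, below 0.2% it is under roughly 30 mM, whereas appreciable effects on sodium currents generally require percent-level concentrations. It also crosses membranes readily and escapes into the bath, so it will not sustain much of an osmotic gradient. Any effect over two minutes should be small compared with the variation among ten cells.

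If arachidonic acid leaves the channel unaffected, the 10 µM and plain-solution groups should therefore be indistinguishable within experimental scatter. Both should have normalised peak currents near 1, with any modest run-up or rundown occurring to a similar extent. We will report the difference between group means with its confidence interval, and read a narrow interval around zero as showing that 10 µM arachidonic acid in the pipette has no appreciable effect on peak current within two minutes.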